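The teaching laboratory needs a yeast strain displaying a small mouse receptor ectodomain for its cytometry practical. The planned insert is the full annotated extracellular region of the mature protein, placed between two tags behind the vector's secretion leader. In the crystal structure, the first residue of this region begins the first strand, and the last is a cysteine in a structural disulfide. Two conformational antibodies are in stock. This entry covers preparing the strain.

1. Clone the full region as planned. Trimmed comparisons are needed when a native signal peptide or hydrophobic membrane-proximal tail lies outside the fold, where it can suppress both tags and antibody binding. Here the fold occupies the whole insert, so cutting would only damage it.
2. Induce three independent cultures to check reproducibility, and set voltages with a well-displayed control.
3. Stain both tags and both conformational antibodies, because display and folding need separate readouts.
4. Confirm that heating lowers antibody binding, which shows that it reports folding, and then bank the strain.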